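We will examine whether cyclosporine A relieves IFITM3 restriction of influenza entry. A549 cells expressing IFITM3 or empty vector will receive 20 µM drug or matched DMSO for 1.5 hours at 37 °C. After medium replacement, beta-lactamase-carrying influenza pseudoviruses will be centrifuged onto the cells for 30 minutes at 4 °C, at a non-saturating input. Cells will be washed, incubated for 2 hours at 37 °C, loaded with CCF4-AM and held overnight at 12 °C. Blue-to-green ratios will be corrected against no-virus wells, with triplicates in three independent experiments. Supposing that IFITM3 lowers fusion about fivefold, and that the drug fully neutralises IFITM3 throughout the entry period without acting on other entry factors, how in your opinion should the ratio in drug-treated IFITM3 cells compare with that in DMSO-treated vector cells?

The assay reports delivery of beta-lactamase into the cytoplasm, where it cleaves CCF4 and shifts emission from green to blue. With non-saturating virus and background correction, a fivefold reduction in fusion should leave DMSO-treated IFITM3 cells with roughly a fifth of the vector signal. Cold centrifugation synchronises binding, and fusion takes place during the two hours at 37 °C, when IFITM3 is assumed to be fully neutralised.

Cells need intact membranes and active esterases to load and retain the dye, so it is reasonable to ask whether 20 µM cyclosporine could distort the result through toxicity. That would require substantial injury from a 90-minute exposure. This concentration can impair growth or survival over a day or more, but A549 cells should tolerate a short pulse followed by medium replacement and washing. The readout is also a ratio, so modest cell loss would reduce blue and green together, and dead cells retain little dye of either colour. Toxicity is therefore very unlikely to shift the result appreciably against a fivefold effect.

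With the restriction removed and other entry factors untouched, both sets of cells should support the same amount of fusion. Drug-treated vector cells should likewise be essentially unchanged.

**The corrected ratio in drug-treated IFITM3 cells should be about equal to that in DMSO-treated vector cells**, within experimental variation, and roughly five times that in DMSO-treated IFITM3 cells.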